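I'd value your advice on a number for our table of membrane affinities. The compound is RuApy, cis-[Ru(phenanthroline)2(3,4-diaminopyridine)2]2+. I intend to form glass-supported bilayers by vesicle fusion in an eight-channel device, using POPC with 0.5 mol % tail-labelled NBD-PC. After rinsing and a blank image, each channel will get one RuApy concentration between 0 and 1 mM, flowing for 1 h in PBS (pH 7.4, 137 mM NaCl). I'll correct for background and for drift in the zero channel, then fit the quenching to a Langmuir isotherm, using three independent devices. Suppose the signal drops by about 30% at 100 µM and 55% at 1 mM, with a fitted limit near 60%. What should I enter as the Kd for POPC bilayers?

I start with what a quenching isotherm assumes. It suits ligands that bind the surface, barely affect the light from solution and ignore the reporter. RuApy is coloured and aromatic, so I need to check those last two properties.

Could it bind NBD itself? Tail-linked NBD loops towards the interface, so contact is possible. But explaining this curve would take an association constant near 10,000 per molar, which is strong for simple stacking with a small, neutral dye. Association with the far more abundant lipid, followed by short-range quenching, seems likelier. Repeating the titration with a chemically different label would test that.

Could dissolved complex simply absorb the light? With a rough extinction coefficient of 10,000 per molar per centimetre and a channel perhaps 50 µm deep, absorbance at 100 µM is only about 0.005. That cannot explain a 30% drop, although it could slightly inflate the top point if the light crosses the channel. Nor would it plateau at 60%.

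Your numbers agree with each other: 30% is half the limit, and a 100 µM constant predicts 55% at 1 mM. I would enter an apparent Kd of about 100 µM, with the spread across devices, specifying NBD quenching on glass-supported POPC in PBS at pH 7.4.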